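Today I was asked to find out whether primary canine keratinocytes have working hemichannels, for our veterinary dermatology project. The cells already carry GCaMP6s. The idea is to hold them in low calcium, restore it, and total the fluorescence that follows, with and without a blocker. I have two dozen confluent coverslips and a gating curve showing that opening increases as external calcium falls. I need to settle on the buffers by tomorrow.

I am tempted to pick the lowest calcium on that curve, but it describes only channels, and I will be imaging whole cells. In Cx26 keratinocytes, the total comes largely from a delayed wave, possibly store release, after the entry spike. Holding them near 20 µM instead of 60 µM can erase it and cost most of the signal. That is not established for dog cells, so I must find their range myself.

I will hold separate coverslips at 20, 60 and 120 µM for 15 minutes, each level with and without 100 µM flufenamic acid. After a 20-second baseline, I will restore calcium to 2 mM, film for ten minutes and end with 0.4 µM ionomycin. My index will be the mean rise over baseline, divided by the peak ionomycin rise and integrated over those ten minutes.

Before trusting any totals, I will look for a second peak around minutes two to three. The buffer I want keeps that wave and gives the clearest blocker effect. If no condition produces a wave, separation alone will decide.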